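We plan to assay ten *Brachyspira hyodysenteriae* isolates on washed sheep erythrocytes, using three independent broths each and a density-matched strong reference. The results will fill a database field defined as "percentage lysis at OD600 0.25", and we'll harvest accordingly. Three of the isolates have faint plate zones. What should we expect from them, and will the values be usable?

Comparing several strains at one density makes me pause, because a lone setting understates candidates that peak somewhere else. In this species, an isolate can be weak on agar and at 0.25, then match the reference at roughly 0.55. That is why a general label of "weak" calls for a denser culture.

The error arises only when the early reading stands in for overall capacity, however. Your field is defined as lysis at 0.25, so a low value is correct whatever the isolate does later.

Expect those three probably to fall below the reference. Harvest within about 0.05 of your target, scale the readings between sterile broth and detergent controls, and enter the percentages as measured. One density is all you need.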